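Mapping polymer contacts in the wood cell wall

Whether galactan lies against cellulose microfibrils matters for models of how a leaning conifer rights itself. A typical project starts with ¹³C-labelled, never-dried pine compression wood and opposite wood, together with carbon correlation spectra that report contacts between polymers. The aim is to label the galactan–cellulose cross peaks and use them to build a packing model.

Contacts can be interpreted only after galactan is assigned. In compression wood, even undried, its low mobility and disorder produce broad lines overlapping cellulose, which mobility filters and INADEQUATE separate poorly.

First record matched cross-polarisation proton-driven spin diffusion spectra of both woods with 30 ms mixing, giving mainly intraresidue peaks. Subtract opposite-wood slices from compression-wood slices at galactose C4: 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Scale on cellulose at 89 ppm, keeping peaks that withstand rescaling. Any galactan shift shared with cellulose cannot by itself establish a contact.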